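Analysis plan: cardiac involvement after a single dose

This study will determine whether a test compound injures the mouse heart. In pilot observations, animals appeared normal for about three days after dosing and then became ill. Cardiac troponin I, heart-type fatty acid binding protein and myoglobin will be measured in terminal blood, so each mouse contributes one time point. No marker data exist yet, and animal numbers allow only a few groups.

The primary samples will be taken at about 24 and 48 hours, while the mice still look well. Markers can be high in this interval and normal during illness despite lasting damage, and a sample at peak exposure may precede their release. Spare animals will go first to a 6–8 hour group and only then to a group sampled during illness.

Both primary times are needed because laboratories differ on whether troponin subsides after 36 hours or is still elevated at 48. The evidence is narrow and may not apply to this compound. If further animals become available, we will check it at 2, 6, 12, 24, 36, 48 and 72 hours, within humane endpoints.

Each group will be compared with time-matched vehicle controls bled identically, avoiding cardiac puncture. We will seek agreement among markers but weight troponin most, since skeletal muscle also releases the others. Heart tissue will be fixed in glutaraldehyde for electron microscopy. Normal light microscopy or echocardiography will not overrule raised troponin, and negative findings will apply only to the times sampled.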